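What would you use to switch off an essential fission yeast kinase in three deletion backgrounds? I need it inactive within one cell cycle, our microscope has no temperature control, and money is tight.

I'd use an ATP analogue-sensitive allele. Inhibition usually takes minutes, needs no temperature shift, and leaves you only one locus to move into each background.

1. Find the gatekeeper residue by alignment and mutate it to glycine and, separately, alanine at the native locus, with a linked marker. Check PomBase and NBRP Yeast first, since someone may already have made the strain.
2. Check growth and cell length without inhibitor. Glycine often gives greater sensitivity, while alanine tends to preserve more activity.
3. Test 3-MB-PP1, 3-BrB-PP1 or 1-NM-PP1 at about 1, 5, 10 and 30 µM beside wild-type and DMSO controls. Use the lowest dose that stops the mutant and spares the wild type, and confirm the timing with a substrate's phosphorylation or a known phenotype.
4. Cross the allele into the three deletions and recheck each without inhibitor, because a slightly weakened kinase can cause synthetic sickness. Also treat each deletion alone, as drug sensitivity may differ.
5. For imaging, use lectin-coated glass-bottom wells and add inhibitor in the medium. If you use agarose pads, include it in the pad, because inhibition reverses quickly on dilution.

The inhibitor is the main expense, but 5 mg makes well over a litre of medium at 10 µM. Keep 10 mM DMSO aliquots at −20°C and test in small liquid cultures, since plates use it up quickly.

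If the kinase won't tolerate a gatekeeper mutation, or you need the protein itself gone, use an auxin degron with OsTIR1(F74A) and about 0.1 to 1 µM 5-adamantyl-IAA. It is cheap to run and often depletes within an hour or two, but you must move two loci and confirm depletion by western. Compare each deletion with and without the tag before adding auxin, since the tag alone can sometimes lower protein levels enough to change a mutant's phenotype while sparing the wild type. Thiamine shutoff with nmt81 is too slow alone, though it can help a degron that leaves too much protein behind.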